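A test-tube reaction with permeabilized mouse leukemia virus is supposed to let us follow RNA being copied into DNA. You might judge the mixture by how many viral cores survive. But some additives protect cores beautifully while synthesis stays poor. It also needs ATP or CTP, for reasons still unknown.

Now take Pseudomonas, where a colony that turns milk agar transparent is scored as contributing to communal digestion. Some mutants pass that test while depending on others for a second enzyme that finishes the meal. The census finds too many contributors.

In both, we've watched an easy hurdle being cleared and assumed that the whole race was run. Try this one.

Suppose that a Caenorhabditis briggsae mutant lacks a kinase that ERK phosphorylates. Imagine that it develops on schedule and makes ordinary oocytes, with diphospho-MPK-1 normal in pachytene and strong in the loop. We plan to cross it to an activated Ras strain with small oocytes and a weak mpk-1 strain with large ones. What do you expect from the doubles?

If you said that it will worsen Ras and rescue mpk-1, you've trusted the first hurdle. The stain is our surviving core, our transparent agar. Changing an oocyte takes further steps, and the missing kinase may perform one of them.

Those comparisons only warn us that output may be less than it looks. For direction we need a fact from C. elegans: losing rskn-1 lights up the loop, yet suppresses activated Ras and enhances weak mpk-1. Possibly one protein both passes the message on and turns down its source.

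So a glowing loop is no proof of a hyperactive pathway. Ras-driven small oocytes are linked to premature activation in early pachytene, which our mutant lacks. Suspect relief of the Ras defect and worsening of the mpk-1 defect, and, since this is another species, test it. Stain marked genotypes on one slide, score early pachytene apart from the loop, and measure each double's oocytes against both parents at 20 and 25 °C.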